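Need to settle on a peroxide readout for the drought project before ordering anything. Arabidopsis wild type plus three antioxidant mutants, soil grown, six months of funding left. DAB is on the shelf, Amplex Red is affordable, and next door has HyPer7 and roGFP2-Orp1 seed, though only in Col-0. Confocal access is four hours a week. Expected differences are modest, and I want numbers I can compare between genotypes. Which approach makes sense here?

I'd use Amplex Red on leaf extracts. It gives numbers from all four genotypes straight away and needs no confocal time. Crossing in a sensor and recovering homozygous mutants would take four to five months, with a risk of silencing, and DAB is too weakly quantitative for modest differences, especially when drought alters uptake.

Snap-freeze 30 to 50 mg from leaves of matched age at a fixed time of day. Grind frozen, extract in about ten volumes of ice-cold 50 mM phosphate buffer at pH 6.5 with insoluble PVPP, spin cold and assay immediately. Use final concentrations of 50 µM Amplex Red and 0.1 U/mL horseradish peroxidase at pH 7.4. After 30 minutes in the dark, read at about 545 nm excitation and 590 nm emission against fresh standards from 0 to 10 µM.

The main trap is that ascorbate and phenolics interfere, and your mutants may differ in both. Spend the first fortnight checking dilution linearity and recovery of a peroxide spike in each genotype, watered and droughted. Subtract a catalase-treated blank for each extract. If recovery is poor or uneven, extract in perchloric acid, neutralise and treat with ascorbate oxidase.

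Start with eight to ten plants per genotype and treatment in three independent runs, adjusting for the pilot's scatter. Randomise pots and weigh them to match soil water content, since smaller mutants dry their soil more slowly. Express results per dry weight, estimated from parallel leaves, because water loss inflates values per fresh weight. Treat them as comparisons of extractable peroxide rather than concentrations in living cells.

A sensor is the better choice if you specifically need cytosolic changes or kinetics. In that case, start crosses now alongside the assay, choosing HyPer7 for its sensitivity. DAB is still useful for a supporting picture of where peroxide accumulates.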